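Can a correctly annotated fragment be the wrong one to clone? A receptor's full extracellular region may barely appear on the yeast surface, probably because a few hydrophobic residues at its edge make it clump inside the cell. Trimming them improves display. Annotations describe a protein's parts without promising that those parts leave one another free to work.

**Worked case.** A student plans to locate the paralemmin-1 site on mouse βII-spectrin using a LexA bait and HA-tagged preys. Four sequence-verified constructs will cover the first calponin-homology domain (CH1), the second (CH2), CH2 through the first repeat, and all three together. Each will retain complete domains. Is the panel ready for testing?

Every cut follows one rule, so an inhibitor lying within a unit will accompany that unit throughout the panel. Agreement among the constructs then gives false reassurance.

CH2's first helix corresponds to the receptor's troublesome edge, although it probably acts by masking, and it sits inside the fold. The preys that contain the binding region all contain this helix too. Expect weak or absent signals, and a site left unmapped.

The panel needs a construct that breaks the rule. Removing CH1 alone, as in 169–411, leaves binding barely detectable, whereas starting after the helix, at 185–411, makes it strong. Add that prey and 231–349, which spans the junction between CH2 and the repeat. Verify expression through the tag, then rank all preys on 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM.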